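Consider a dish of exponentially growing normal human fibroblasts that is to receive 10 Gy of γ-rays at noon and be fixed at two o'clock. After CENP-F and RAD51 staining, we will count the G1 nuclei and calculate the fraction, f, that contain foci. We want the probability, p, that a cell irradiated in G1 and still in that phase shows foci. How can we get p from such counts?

Let A cells have remained in G1 since noon, and let B have been born since then from irradiated parents. Such daughters can show RAD51 foci, so call their positive fraction q. Then

f = (Ap + Bq) / (A + B).

Thus f equals p only if B is zero or q happens to equal p. CENP-F counts A and B together, a short EdU pulse misses parents past S phase, and the G2 checkpoint does not ensure that B is zero.

We therefore make it zero. Give a parallel dish 50 ng/mL nocodazole from eleven o'clock until fixation, with vehicle and sham controls. Confirm that anaphases and telophases vanish and S/G2 foci persist, or else try another inhibitor or live tracking. If early S or slipped cells could enter the count, try continuous EdU and score only EdU-negative, CENP-F-low, 2N nuclei.

The blocked fraction, less its sham background, now gives an upper estimate of p. If blocking changes nothing, neglect carry-over. If it lowers f, credit G1 with at most the remainder. If nothing remains, conclude carry-over and keep the block.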